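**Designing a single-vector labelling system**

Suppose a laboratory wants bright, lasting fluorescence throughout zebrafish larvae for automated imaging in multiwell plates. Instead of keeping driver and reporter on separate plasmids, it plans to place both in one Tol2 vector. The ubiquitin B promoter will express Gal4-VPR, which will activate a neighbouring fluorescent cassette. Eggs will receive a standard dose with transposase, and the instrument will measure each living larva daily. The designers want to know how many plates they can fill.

Each image in such a series comes from an animal that has both expressed the construct and survived it. Transposase integrates the vector, and the promoter keeps the activator present in many tissues. Under these conditions Gal4-VPR protein is lethal: a driver dose below that of routine transgenesis kills essentially all embryos by day five. Early images may look promising, but filling more plates will not supply a useful set of older larvae.

The remedy is to exchange the DNA-binding domain. QF-VPR, paired with a QUAS reporter, gives similar early activation and is tolerated by most embryos. Doses should remain moderate, since it too shows some toxicity in large amounts.

Pilot the rebuilt vector beside a frameshifted-driver control, counting deaths as well as fluorescence through day five. Include transposase, because plasmid alone conceals the problem. Any stable line derived later needs its own brightness check, as ubiquitous QF-VPR lines can be too weak for their purpose. The laboratory should convert the vector to QF-VPR and QUAS before reserving the imager.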